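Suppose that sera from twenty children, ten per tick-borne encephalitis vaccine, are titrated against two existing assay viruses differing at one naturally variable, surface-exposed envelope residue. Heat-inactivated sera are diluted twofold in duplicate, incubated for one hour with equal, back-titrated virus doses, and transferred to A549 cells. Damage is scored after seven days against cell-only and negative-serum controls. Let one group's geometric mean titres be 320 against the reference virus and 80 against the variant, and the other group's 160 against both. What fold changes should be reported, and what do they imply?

Each group's sera are tested against both viruses, so the fold change is calculated within the group. The reference-to-variant ratio is 320/80, or 4, for the first group and 160/160, or 1, for the second.

One possible concern is that the variant is simply harder to neutralise in this assay, through a higher effective dose or faster damage to A549 cells. That would need to shift endpoints by two full dilution steps, and it should lower titres in both groups. The doses were matched by back-titration and the second group shows no shift, so a general difference between the viruses is an unlikely explanation.

Another is the coarseness of twofold dilutions. A single titre can easily move by one step, but an average shift of two steps across ten paired sera is well beyond ordinary reading error. Confidence intervals would need the individual paired log ratios, which the means do not supply.

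The report should give a fourfold reduction against the variant, equivalent to a 75% lower titre, for the first group and no change for the second, making a fourfold difference between their ratios. This implies that neutralisation by antibodies from the first vaccine is sensitive to that residue, through direct contact or an effect on epitope presentation, whereas the second vaccine's response shows no net dependence on it. The first group still neutralises the variant. Since the ranking of the groups reverses with the assay virus, these titres establish neither that one vaccine is generally superior nor that clinical protection is lost.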